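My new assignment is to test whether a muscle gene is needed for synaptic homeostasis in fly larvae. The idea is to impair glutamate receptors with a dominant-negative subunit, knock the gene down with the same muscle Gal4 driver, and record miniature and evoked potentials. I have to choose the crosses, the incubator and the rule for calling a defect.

The baseline matters most. With the muscle drivers where this is established, driver-only larvae have smaller minis and nearly normal EPSPs. That puts quantal content above wild type by about a third at 25°C and half at 30°C. I'll measure the offset for my own stock.

So I need wild type, driver heterozygotes with a neutral hairpin, transgene-only larvae, the dominant negative alone, and knockdown with and without it, all reared together. Transgene-only larvae get checked against wild type, and driven transgenes against the driver.

I mustn't require quantal content to differ from both controls. A junction that fails to compensate can match wild type on that ratio with less than half the normal EPSP. I'll read both amplitudes, and if minis fall below the driver's, I'll ask whether the EPSP holds.

Compensation for the dominant negative is only partial at 29°C and gone at 30°C, so I'll use 25°C if knockdown suffices. Any warm failure gets retested there, with knockdown verified.

I'll blame the gene only if the defect holds against the driver while receptor impairment alone is compensated.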